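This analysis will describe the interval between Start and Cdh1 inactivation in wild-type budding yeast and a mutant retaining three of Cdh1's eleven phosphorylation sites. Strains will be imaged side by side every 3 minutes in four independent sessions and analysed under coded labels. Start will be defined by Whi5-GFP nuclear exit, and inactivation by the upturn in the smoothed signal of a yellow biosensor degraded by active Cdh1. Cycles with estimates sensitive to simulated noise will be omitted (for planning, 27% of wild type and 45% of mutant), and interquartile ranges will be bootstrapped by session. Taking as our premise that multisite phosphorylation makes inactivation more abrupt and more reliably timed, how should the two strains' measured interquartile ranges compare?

Your premise predicts that losing eight sites makes inactivation more gradual and its timing more variable. The question is whether the measurement could erase that difference or manufacture one.

The unequal exclusion deserves the closest look, since you would keep 73% of wild-type cycles and only 55% of mutant cycles. An upturn is sensitive to noise when it is shallow or ambiguous, so the filter should preferentially remove sluggish, irregular cycles, which probably contribute most to the mutant's spread. That would tend to shrink the difference. To create a spuriously wider mutant distribution, the filter would have to remove mainly mutant cycles near the median, or trim the wild-type tails much harder despite dropping fewer cycles. Neither is likely with a criterion based on the clarity of the upturn. Erasing the difference would require nearly all the extra variability to sit in the discarded cycles, whereas every retained mutant cell still has the weakened switch. The higher exclusion rate is itself consistent with less abrupt inactivation.

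Timing resolution is the other consideration. Three-minute sampling, smoothing and fluorophore maturation add delay and some scatter, but a shared delay does not change an interquartile range. Shallower mutant upturns could add extra estimation error, although this is what your filter limits, and it acts in the predicted direction. I would mainly be cautious about interpreting a difference of less than about one frame, or treating a very narrow wild-type range as purely biological.

You should expect a larger measured interquartile range in the mutant, with wild-type intervals clustered more tightly. The premise does not fix the size of the gap, and exclusion is more likely to understate it than to create it. Report the ranges as describing cycles with a well-defined upturn, alongside both exclusion rates.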